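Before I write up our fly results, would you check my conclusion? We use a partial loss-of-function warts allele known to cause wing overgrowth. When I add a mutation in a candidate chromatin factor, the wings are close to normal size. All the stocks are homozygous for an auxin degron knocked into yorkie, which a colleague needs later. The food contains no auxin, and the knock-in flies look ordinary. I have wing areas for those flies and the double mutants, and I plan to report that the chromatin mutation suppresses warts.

A degron can cut protein abundance, sometimes tenfold, without ever being triggered. A Yorkie shortage that ordinary wings tolerate could curb warts overgrowth, even though every stock has the same knock-in.

Compare tagged and untagged wing discs of equal age using an anti-Yorkie antibody. Then measure wings from warts single mutants and double mutants, each with and without the knock-in. Your conclusion stands if suppression persists with native Yorkie. Smaller wings in tagged warts flies identify the tag as a suppressor, while suppression that needs both changes should be attributed to both.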